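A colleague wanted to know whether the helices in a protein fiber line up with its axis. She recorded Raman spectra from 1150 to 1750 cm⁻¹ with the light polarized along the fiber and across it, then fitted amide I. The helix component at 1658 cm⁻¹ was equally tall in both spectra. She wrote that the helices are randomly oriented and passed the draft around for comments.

That conclusion is premature. Aligned α-helices scatter amide I more strongly along the fiber, and aligned 3₁-helices more strongly across it, so a fiber containing both can show no difference. She should fit both spectra jointly and calculate P = (I∥ − I⊥)/(I∥ + I⊥) from the helical peak heights near 1266, 1241 and 1416 cm⁻¹. Clear polarization at 1266 and 1416 indicates oriented helices, probably of both types. The 1241 band cannot decide alone, because β-sheets also contribute. She can write "consistent with random" only if every helical band is near zero with small uncertainty.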